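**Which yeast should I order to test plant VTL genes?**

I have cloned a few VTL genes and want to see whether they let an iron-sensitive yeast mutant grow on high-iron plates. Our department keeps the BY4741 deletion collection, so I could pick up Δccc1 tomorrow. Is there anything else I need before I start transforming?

**Best answer:** Request DY150 Δccc1 and its wild-type parent, and start with those. VTLs that rescue growth in DY150, a W303 derivative, can show no rescue in BY4741, so the handy strain could make you discard a working transporter. Picking extra colonies cannot reveal this, since they all share one background. If you do use BY4741, treat every negative as inconclusive and repeat it in DY150, with controls in that background, before other troubleshooting. The evidence is thin and may not apply to every VTL, but testing both strains will check yours.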